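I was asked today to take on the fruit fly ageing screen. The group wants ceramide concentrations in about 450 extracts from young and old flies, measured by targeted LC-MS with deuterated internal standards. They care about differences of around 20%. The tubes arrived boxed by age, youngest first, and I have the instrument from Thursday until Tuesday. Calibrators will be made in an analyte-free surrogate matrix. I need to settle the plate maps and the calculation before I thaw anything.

The easy plan is to calibrate on Thursday and work through the boxes. But a co-eluting deuterated standard does not guarantee a constant area ratio, least of all for sphingolipids. If the slope rose 20% by Tuesday, the old flies would read 20% high, which is just the effect the group hopes to find. Thursday's curve would still look perfect.

Above all, then, every extract needs a curve close to it in time. I will use six plates, each with a full calibration series, space those series evenly and add a closing one. I will shuffle the ages across all plates and scatter six aliquots of pooled extract through each as quality controls (QCs).

Each series gets its own fit of area ratio R against concentration C, as R = a + bC, weighted 1/C. Since this is a screen, a curve passes if r² exceeds 0.99 and six or more standards come back within 25% of nominal.

My spreadsheet will look up the passing curve nearest each injection's timestamp and return C = (R − a)/b, for QCs as well as flies. One grand fit would only recentre the error and leave early and late extracts disagreeing.

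Afterwards I will graph slopes and QC concentrations over time, and work out the QC coefficient of variation (CV) with one curve and with the nearest curves. I need no remaining trend, no steps and a CV within 25%. I have no evidence on how fly extracts behave, so these checks will decide whether pooling curves is allowable.

I should also warn the group about comparing individual tubes. The relative difference between two single measurements has a standard deviation near √2 × CV, so a 15% CV would give about 21%. Any interesting pair would then need interleaved replicates beside a fresh curve.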